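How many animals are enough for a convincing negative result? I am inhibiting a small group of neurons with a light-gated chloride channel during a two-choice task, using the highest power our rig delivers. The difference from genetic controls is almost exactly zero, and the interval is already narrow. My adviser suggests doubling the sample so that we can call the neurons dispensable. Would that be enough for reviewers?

Spend those animals on lower powers. The brightest setting is not automatically the most sensitive test, because a phenotype produced by gentle illumination can be lost under intense illumination. Nobody knows how often, but doubling your sample would only sharpen the answer at one power.

Try 1, 5, 20 and 100 percent, giving every level its own genetic controls. Report each difference from control with its interval, correct for multiplicity, test the genotype-by-dose interaction, and replicate anything you find. "Dispensable" needs negligible effects across that range, plus proof that the cells were inhibited.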